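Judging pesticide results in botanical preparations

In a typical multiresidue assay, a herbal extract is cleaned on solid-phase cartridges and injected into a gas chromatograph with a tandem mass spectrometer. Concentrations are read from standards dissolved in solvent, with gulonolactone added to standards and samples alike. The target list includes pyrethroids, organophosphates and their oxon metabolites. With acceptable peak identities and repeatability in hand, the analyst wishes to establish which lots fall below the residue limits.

Do not assume that oxon results err high. Paraoxon-methyl and fenchlorphos oxon may show only half the amount present, possibly because the protectant that benefits other pesticides suppresses these two when matrix is present. Evidence is limited, so check each product. With and without protectant, divide the net response of a pre-extraction spike by that of an equivalent solvent standard, requiring 70–120%. Until then, provisionally double these two readings only. Hold lots reading above roughly half the limit, and remeasure with matrix-matched calibration verified by a separate spike at the limit.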